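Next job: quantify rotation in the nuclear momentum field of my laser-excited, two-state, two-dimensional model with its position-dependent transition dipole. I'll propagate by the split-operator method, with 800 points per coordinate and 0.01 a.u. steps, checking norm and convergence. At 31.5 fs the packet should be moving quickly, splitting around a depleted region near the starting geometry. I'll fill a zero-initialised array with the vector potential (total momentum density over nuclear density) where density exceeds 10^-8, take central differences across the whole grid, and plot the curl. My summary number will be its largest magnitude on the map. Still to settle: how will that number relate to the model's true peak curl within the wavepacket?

The step that needs most thought is the zero-initialised array. The density cutoff avoids division by tiny numbers, but it also tells the derivative routine that the vector potential is zero outside the mask. That quantity is momentum per unit density, so it does not fade as the density does. In a fast packet it remains comparable to the local nuclear momentum right up to the 10^-8 contour, where your array abruptly drops to zero.

Central differences across that step give a false curl of about the tangential vector potential divided by twice the grid spacing. As a rough illustration, a momentum of 20 a.u. and a spacing of 0.02 bohr give 500 a.u. The artefact will trace the outer boundary and the rim of any masked hole in the depleted region, where it could look convincingly like rotation around the split. Norm and wavefunction convergence checks will not reveal it, and halving the spacing will roughly double it.

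The physical curl is the cross product of the gradients of the local state population fraction and the relative phase, which your position-dependent dipole can make nonzero. To compete in this example, the population would have to change completely over about 0.1 bohr while the two states' momenta differed by about 50 a.u. in the perpendicular direction. Sharp features can occur near a common near-node, but that is unlikely across the body of the packet.

Your maximum will therefore most likely measure the mask edge and greatly overestimate the true peak, possibly by orders of magnitude. Fill excluded points with NaN and retain the curl only where the whole stencil is valid, or calculate it from derivatives of the unmasked density and momentum density and mask afterwards. Then check that the peak's height and position are stable under changes of cutoff and grid spacing.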